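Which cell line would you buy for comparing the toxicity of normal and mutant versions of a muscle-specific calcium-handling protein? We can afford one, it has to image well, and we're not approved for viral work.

I'd buy C2C12 mouse myoblasts from a cell bank, assuming yours is a skeletal muscle protein. They're flat, image well, take plasmids as myoblasts, and fuse into myotubes with a sarcoplasmic reticulum and many of the partners your mutant may need to cause harm.

Grow them in DMEM with 10 to 20% fetal bovine serum, keep them below about 70% confluence, and freeze plenty of early vials, since overgrowth erodes their ability to fuse. To differentiate, switch nearly confluent cells to 2% horse serum for four to six days. Use coated optical plastic, as myotubes tend to peel off glass.

Myotubes transfect poorly, so I'd make doxycycline-inducible myoblast pools with piggyBac or Sleeping Beauty, neither of which needs virus. Inducing after fusion separates toxicity from failed differentiation. Compare normal and mutant at matched protein levels, alongside uninduced and empty vector controls, and check how much of the mouse protein is present.

If the protein is cardiac, H9c2 is the practical alternative, though it doesn't beat and has immature calcium handling. For a huge channel such as RyR1 or RyR2, I'd choose HEK293 instead, because delivery is much easier and it's well established for measuring calcium leak.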